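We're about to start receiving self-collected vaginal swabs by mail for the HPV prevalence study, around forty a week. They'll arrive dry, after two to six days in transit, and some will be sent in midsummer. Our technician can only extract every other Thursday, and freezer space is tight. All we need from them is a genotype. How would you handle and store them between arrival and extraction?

I'd keep them dry and freeze just the swab heads at -20°C. A fortnight's eighty samples fit in one cryobox. HPV DNA survives well on dry swabs, so your transit times should be fine for genotyping, even in summer.

1. On arrival, log the collection and receipt dates, and note any dampness or mold.
2. Snap each head into a labeled 2 mL screw-cap tube and freeze it that day. Handle one at a time, away from PCR products.
3. On extraction day, add lysis buffer and proteinase K directly to the tube, typically 400 to 600 µL in total. Incubate at 56°C for an hour with shaking, then follow your kit.
4. Include a blank swab and a positive control in each batch. Check a human target such as beta-globin, and treat samples negative for both it and HPV as invalid.

If you can't spare even one box, vortex each swab in 2 to 3 mL of PreservCyt and hold it at room temperature, then pellet the cells before extraction. Refrigerating the dry swabs for two weeks is also reasonable. Whichever you choose, check that it suits your assay and use it throughout.

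Ask participants to mail early in the week from an indoor drop-off, and compare invalid rates by season and transit time.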